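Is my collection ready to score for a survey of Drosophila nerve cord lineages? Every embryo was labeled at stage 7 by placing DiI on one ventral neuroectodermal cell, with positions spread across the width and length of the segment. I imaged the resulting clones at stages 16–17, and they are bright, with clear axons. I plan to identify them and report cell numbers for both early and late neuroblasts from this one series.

Yes, go ahead with that series. A single early labeling time causes trouble when the mark depends on heat-induced Flybow recombination, which appears to happen after delamination and often after the first division. Such experiments need separate early and late shocks and still tend to omit first-born neurons. You put DiI directly on the neuroectodermal cell, so the label was already in its membrane before any neuroblast emerged. It passes to the progeny however late delamination occurs, including the very first ones.

You can score the material in the ordinary way.

1. Confirm from your labeling records that each preparation began with exactly one marked cell. Set aside damaged or abnormally developed embryos.
2. Separate neural clones from purely epidermal ones. Where a clone contains both kinds of cell, record the epidermal portion separately.
3. Note the segment and the cluster's position relative to the midline and neuropil.
4. Trace its fibers through the commissures, connectives and peripheral nerves, and look for labeled glia that have moved away from the cluster.
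5. Assign a lineage by comparing these features with the standard dye-labeled descriptions. First-born neurons are valid identifying features in your material, so you can expect aCC and pCC in NB1-1.
6. Count cell bodies through the whole stack, taking care not to count one twice in adjacent sections.
7. Report the number of clones and the median and range of cell counts for each lineage. Keep thoracic and abdominal segments separate, and state the stage at imaging.

Those counts can be read as complete lineages as they stand at that stage, apart from cells removed by normal cell death. If you want more examples of one type, label additional stage 7 cells in the region it comes from. There is no reason to add a stage 11 series.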